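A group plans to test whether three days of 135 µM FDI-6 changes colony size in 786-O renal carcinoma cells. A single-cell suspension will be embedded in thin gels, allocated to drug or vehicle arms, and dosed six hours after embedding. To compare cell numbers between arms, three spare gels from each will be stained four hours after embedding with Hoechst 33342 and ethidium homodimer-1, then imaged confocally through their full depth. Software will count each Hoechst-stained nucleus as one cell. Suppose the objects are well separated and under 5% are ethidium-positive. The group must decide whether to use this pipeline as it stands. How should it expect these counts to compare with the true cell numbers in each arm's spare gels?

The spare gels are stained at four hours and dosing starts at six, so neither set will have met FDI-6. At 135 µM I might otherwise worry about precipitate, optical interference or failed divisions, but none of these can affect a gel that has not been dosed. At counting, both arms are samples of one suspension.

Next I need one nucleus to mean one cell. With a doubling time near a day, four hours allows at most about a tenth more cells, and any daughters are real cells anyway. Replicated DNA makes a nucleus brighter without making it two objects. The interval between chromosome separation and division takes perhaps twenty minutes, so it involves only one or two percent of cells. A carcinoma line may also contain some binucleate cells, but their nuclei would sit in close pairs, as would those of doublets, and these objects are well separated.

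Could nuclei be missed? A small dye diffuses through a few hundred micrometres of watery gel in minutes, so an ordinary incubation should reach the middle. Efflux can dim Hoechst staining, but it would have to remove most of a very strong signal to hide a nucleus. Scattering should be modest in a thin, sparsely seeded gel, and nuclei around ten micrometres across will span several ordinary confocal steps.

Dead cells also take up Hoechst, so the count represents total cells and will exceed the viable number by at most about five percent. Ethidium could dim their Hoechst signal, but even losing all of them would cost no more than that same small fraction. Either effect should be shared by both arms, and is comparable to pipetting variation between gels.

I would use the pipeline as it stands. I expect the counts to fall within a few percent of the true cell numbers in both arms' spare gels, with no bias favouring either arm. I am confident of that, chiefly because the measurement precedes the treatment.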